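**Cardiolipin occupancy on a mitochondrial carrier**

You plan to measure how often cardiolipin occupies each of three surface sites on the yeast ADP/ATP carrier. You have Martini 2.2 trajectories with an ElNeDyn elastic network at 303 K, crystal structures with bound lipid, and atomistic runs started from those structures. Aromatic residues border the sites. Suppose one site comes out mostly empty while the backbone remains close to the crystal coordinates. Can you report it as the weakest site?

**What to rule out**

Backbone agreement does not show that a site's side chains have stayed in place. In Martini 2.2/ElNeDyn simulations of monoamine transporters, a core-facing tyrosine turns out into the membrane and cholesterol binding at a crystallographic site changes considerably. That finding cannot be assumed to extend to this carrier or to cardiolipin, but a similar movement here could alter your ranking. An empty site alone is no reason to add a restraint.

**Diagnosis**

1. List the bulky residues in or beside all three sites, especially the aromatics. Pair each with a core backbone bead that it initially points toward.

2. Using the existing trajectories, plot the distance from each residue's outermost bead to its partner for the entire run. Compare it with the same distance in the crystal structure mapped to beads.

3. If all orientations persist, accept the occupancies, including the low one.

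4. If a residue flips, split the frames into inward and flipped sets and compute occupancy for each. Keep the run if both sets are well sampled and agree.

5. If they differ, or one set is too sparse, examine the crystal structures and atomistic runs. Leave the residue free if it turns outward there too. If it remains inward, rerun from that orientation with a restraint. If you cannot tell, simulate both ways.

**Remedy, when step 5 calls for one**

Try an internal distance restraint first, V = ½k(x − x₀)², since the carrier can then still tilt and diffuse. Here x is the plotted distance and x₀ is its mapped crystal value. Begin with k ≈ RT/σ², where σ is the distance's atomistic standard deviation. A σ of 0.05 nm gives about 1000 kJ/mol/nm². Adjust k to reproduce the orientation, never to fill the site.

Verify that the residue remains inward, and report the ranking with occupancies from both the restrained and the free runs.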